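In mouse embryonic stem cells (ESCs), a short selectable marker driven by mouse PGK or CAG can make a silent, late-replicating domain replicate earlier, while the same cassette driven by human PGK causes no detectable advance. Anyone who leaves a standard mouse PGK marker in place therefore risks crediting its effect to a neighboring test element.

Mouse PGK may do this by transcribing more strongly or reading through into the adjacent gene. Alternatively, it may carry sequences that advance timing independently of transcription, so blocking readthrough shouldn't be assumed to solve the problem.

Drive a retained marker with human PGK, and keep the transcript short and terminated. With this promoter, a 2.0-kb hygromycin-TK unit with a polyA signal avoids a detectable advance and supports selection in 350 µg/mL hygromycin, at the cost of lower marker expression. The inducible TRE promoter also avoids a detectable advance with 2 µg/mL doxycycline for 24 hours, but needs a transactivator.

Do not let the promoter drive a long gene. All four promoters advance timing when driving the 96-kb Ptn gene, and human PGK loses its advantage. Transcription through that gene itself advances the domain, reversibly. A safe maximum transcript length isn't established.

The differences among the short cassettes are known to hold just upstream of Ptn, facing the gene, in an F121-derived hybrid line. Another locus or transcription unit may well change the ranking. A short human PGK cassette rarely causes a detectable advance at insertion sites in mouse ESCs, early or late, but this shouldn't be assumed in other cell types. In a similar system, choose it for new constructs anyway, since that costs almost nothing. Any retained marker is an active gene, so either excise it or control for it before attributing a shift to something else.

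To check, compare two independent cassette-only clones with parental cells by early/late Repli-seq. In a hybrid line, one workable design is to edit one allele and compare log2(early/late) in 50-kb windows, correcting for natural differences between homologs. Add multi-fraction Repli-seq if a small shift in a very late region would matter.

Mouse PGK is fine when you only need resistant cells, or when the marker never integrates. Test existing mouse PGK lines before rebuilding them. If the cassette-only control shows no shift at the resolution you need, keep the cassette and use that line as your baseline. If it shifts beyond replicate variation, first try excising the cassette or changing its promoter, and retest.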